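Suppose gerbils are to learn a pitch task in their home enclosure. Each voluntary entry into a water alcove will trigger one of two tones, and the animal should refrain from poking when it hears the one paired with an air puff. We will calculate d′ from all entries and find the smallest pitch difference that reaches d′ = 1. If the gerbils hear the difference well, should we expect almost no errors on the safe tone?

Not necessarily. Let a fraction p of entries be pokeless whichever tone plays. An underlying withholding rate r then appears as p + (1 − p)r. Even a perfect listener has a false-alarm rate of p, and pushing both hits and false alarms toward one compresses d′.

In Audiobox mice, counting very brief pokeless visits gives more false alarms, lower d′ and higher thresholds than excluding brief visits, probably because many are not drinking attempts. For gerbils, this is a risk to check.

Plot entry durations from before conditioning. If there is a distinct brief pokeless peak, put a cutoff there before computing d′. Drop every entry at or below it, irrespective of tone or poke, and test nearby cutoffs.

The derivation assumes that p ignores the tone, so compare each gerbil's brief pokeless share for each tone and difficulty with its baseline. Extra punished-tone exits suggest you are losing real hits, while extra safe-tone exits suggest you are hiding real false alarms. Filtering therefore need not improve accuracy. Where the peak appears, present both thresholds and the fraction removed per tone.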